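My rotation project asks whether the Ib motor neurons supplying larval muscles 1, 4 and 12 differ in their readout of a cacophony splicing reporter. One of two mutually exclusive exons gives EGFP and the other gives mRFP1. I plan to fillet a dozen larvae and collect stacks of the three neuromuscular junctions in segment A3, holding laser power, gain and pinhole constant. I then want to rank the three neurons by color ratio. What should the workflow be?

A hastily assembled ranking can put neurons in the wrong order if some values come from cell bodies and others from terminals. Reporters for mutually exclusive cacophony exons favor the dominant exon by a wider margin at terminals, so a neuron could move up the list merely through where it was imaged. All three of your neurons will be measured at their neuromuscular junctions under constant settings. Your ratios are therefore directly comparable, and the ordinary workflow applies.

1. Choose settings on the brightest junction you expect to encounter, so that neither channel saturates while the weaker one remains above background. Keep them for the whole series.

2. Dissect and mount every larva in the same way. Identify the Ib input on each muscle with the help of a marker that does not depend on reporter color.

3. Collect a stack through the full depth of each junction, varying the order of muscles between animals.

4. Draw one bouton mask per junction and apply it to both channels. Exclude mRFP1 aggregates, which would distort the red signal.

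5. Subtract local background from each channel and divide mRFP1 by EGFP. If you image both sides of the segment, average the two log ratios to get one value per neuron type per larva.

6. Compare the three types with an analysis that accounts for their coming from the same animals, such as a repeated-measures ANOVA. Treat each larva as a replicate, and show confidence intervals for the differences so that readers can see which ranks are well separated.

7. Label the plot as the reporter's mRFP1/EGFP ratio at terminals, since that is the quantity you are ranking.

You have no need to add cell body images or apply a correction for location. Collect the junctions as planned and rank the three neurons on those ratios.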